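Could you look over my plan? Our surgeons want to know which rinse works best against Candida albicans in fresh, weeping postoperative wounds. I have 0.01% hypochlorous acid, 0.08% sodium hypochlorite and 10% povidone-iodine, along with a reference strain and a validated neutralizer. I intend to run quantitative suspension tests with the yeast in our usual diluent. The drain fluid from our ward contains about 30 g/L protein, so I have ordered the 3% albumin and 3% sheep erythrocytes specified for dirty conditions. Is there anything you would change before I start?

I would change the organic load. For chlorine rinses, its composition matters more than its total protein. Albumin with erythrocytes can suppress killing far more than equally diluted exudate does, while low albumin alone can exaggerate it by several log10. The likely reason is that exudate's protein fragments consume chlorine more readily than folded albumin, whereas red cells quench too much. You need peptides with only a little albumin.

1. Make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2.
2. Suspend the yeast in this broth. This is the decisive change, because your usual diluent supplies just 1 g/L peptone.
3. Combine 1 mL of suspension with 1 mL of 3 g/L bovine serum albumin, omitting erythrocytes, and wait two minutes.
4. Add 8 mL of rinse, giving 2 g/L peptone and 0.3 g/L albumin.
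5. Neutralize and plate samples at 1, 5 and 15 minutes to distinguish delayed killing from failure. Subtract log10 survivors from the log10 control count.
6. Run standard clean and dirty loads in parallel. Expect the chlorine products to be much more load-sensitive than the iodine.

Support for this recipe is thin and comes from bacteria, so check it with your yeast. Pool, centrifuge and sterile-filter acute drain fluid, recording any dilution. Use 1 mL in place of the albumin, with the yeast in standard diluent.

Choose a rinse that kills partially, since total kill or total failure conceals disagreement. Subtract each exudate log reduction from its paired peptone-load value, and plot the differences against the pair means. Report the mean difference, its confidence interval and the mean ± 1.96 standard deviations. A positive mean indicates that the recipe flatters the rinse, and a wide interval around zero leaves agreement unsettled.

Do not extend your conclusions to undiluted exudate, bleeding wounds or biofilms.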